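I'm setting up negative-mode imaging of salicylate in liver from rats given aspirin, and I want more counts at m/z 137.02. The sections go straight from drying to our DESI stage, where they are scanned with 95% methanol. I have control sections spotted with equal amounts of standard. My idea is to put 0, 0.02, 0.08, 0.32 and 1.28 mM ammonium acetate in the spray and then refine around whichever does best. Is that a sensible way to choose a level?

Yes, run that series. I would want much tighter spacing if you were adding peracetic acid to sprayed norharmane for MALDI. There, signal follows how the matrix crystallizes on the tissue, and a gain near 5 mM can become a loss at twice that concentration. Your sections are scanned uncoated by DESI, so there are no matrix crystals to alter or inspect. A broad search followed by refinement is appropriate.

Scan three fresh spots with each solvent, holding flow, gas pressure, voltage, sprayer geometry and stage speed constant. Flush the line and let the spray settle after every change. Repeat the additive-free solvent at the end to check for drift.

For each level, divide mean spot intensity by the additive-free mean, and measure background on unspotted liver nearby. If one level improves signal over background by more than the variation among spots, try a concentration on either side and confirm that a dosed section still gives a sharp image. If none does, stay with your present solvent.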